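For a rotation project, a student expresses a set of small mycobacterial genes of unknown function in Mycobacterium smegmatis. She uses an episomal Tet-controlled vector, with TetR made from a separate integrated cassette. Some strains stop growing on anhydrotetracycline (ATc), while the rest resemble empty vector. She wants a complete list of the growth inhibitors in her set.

**1. Why might her list be incomplete?**

ATc can leave some repression in place, keeping a protein below its inhibitory threshold. Extra inducer or reduced TetR may still be insufficient. How often this happens is poorly established, so she must check her own set.

**2. Which experiment should she add?**

She should electroporate equal amounts of every plasmid into one batch of cells lacking TetR, with empty-vector, known-inhibitor and no-DNA controls. Normal yields from the same preparations in uninduced TetR cells exclude bad DNA. After selective plating, she divides each construct's colonies per microgram by the empty vector's in that host, then repeats independently.

**3. How should she decide?**

A ratio below about 0.01, adjusted for replicate scatter, indicates killing or arrest, whereas a tenfold dip is unconvincing. A reproducible positive in either test puts a gene on the list. Genes that transform and grow normally without TetR and are negative on ATc are non-inhibitory at the expression achieved, provided the recovered promoter and insert are intact.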